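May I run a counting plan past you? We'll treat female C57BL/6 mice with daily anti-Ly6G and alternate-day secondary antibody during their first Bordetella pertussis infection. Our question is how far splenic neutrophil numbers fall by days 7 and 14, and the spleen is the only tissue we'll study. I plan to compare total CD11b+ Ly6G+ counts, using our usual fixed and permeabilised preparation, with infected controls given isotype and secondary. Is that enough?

Yes, a total count will answer your question. It becomes risky when a conclusion rests on removing neutrophils from the nose, where this treatment reduces Siglec-F+ cells more consistently than Siglec-F− cells. Labs disagree on that pattern, so a nasal project would need to check both subsets for itself. You are studying only spleen, where Siglec-F+ neutrophils are scarce in treated and control mice alike. Your total is essentially a count of one subset already.

Prepare each whole spleen in the same way and count the viable cells. Stain surface markers, then add the Ly6G reagent after fixation and permeabilisation. Keep that order, because injected antibody masks surface Ly6G in the spleen too.

Multiply the fraction of live single cells that are CD11b+ Ly6G+ by the viable cell yield to get neutrophils per spleen. At each harvest, calculate percentage depletion as 100 × (1 − mean treated total / mean same-day control total), and give its confidence interval.

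Go ahead with total counts, and report the result as splenic depletion.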